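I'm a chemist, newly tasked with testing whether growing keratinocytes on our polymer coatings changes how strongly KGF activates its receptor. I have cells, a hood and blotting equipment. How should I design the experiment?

I'd grow the cells on each coating, give them a short KGF pulse, and blot for phosphorylation of the receptor, FGFR2b, and its downstream targets. Compare against the uncoated substrate, with ordinary tissue culture plastic as a positive control.

Get the assay working on plastic first. Try 25 ng/mL KGF for 0, 5, 15 and 30 minutes, then 1, 5, 25 and 100 ng/mL at the best time. For the coatings, use no KGF, a roughly half-maximal dose and a saturating dose, since saturation alone can hide changes in sensitivity.

- Grow cells in six-well plates to 70 to 80% confluence, adjusting seeding so the surfaces match. Keep calcium constant, because it drives differentiation.
- Starve for 4 to 16 hours in basal medium without serum, EGF, insulin or pituitary extract.
- Add KGF at 37 °C, then rinse with ice-cold PBS and scrape into 100 to 150 µL RIPA buffer with protease and phosphatase inhibitors, including orthovanadate.
- Spin, measure protein by BCA, and load about 20 µg per lane. Block with 5% BSA in TBST.
- Probe for phospho-FGFR (Tyr653/654), total FGFR2, phospho-FRS2 (Tyr436), and phospho- and total ERK.

Run three or four independent experiments, keeping each comparison on one blot, and quantify phospho over total receptor from unsaturated exposures. Phospho-FGFR is often faint and the antibody recognises other FGFRs, so your fallback is to immunoprecipitate FGFR2 from 0.5 to 1 mg of lysate and blot for phosphotyrosine. FRS2 is a good proxy, whereas ERK also responds to adhesion.

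KGF reaches only receptors on the cell surface, and a coating might shift that pool without changing the total, masking or mimicking altered activation. To check, label parallel unstimulated wells on ice with sulfo-NHS-SS-biotin, quench, lyse and capture on streptavidin beads. Blot for FGFR2, normalising to transferrin receptor. Report phospho over total both alone and divided by surface over total, all relative to the uncoated substrate.

Check whether your coatings bind KGF, especially if they're anionic. Incubate KGF medium on cell-free coated and uncoated wells, then transfer it to cells on plastic. A weaker response suggests the coating is removing ligand. Photograph the cells before lysis too, since poor attachment can explain a lower signal.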